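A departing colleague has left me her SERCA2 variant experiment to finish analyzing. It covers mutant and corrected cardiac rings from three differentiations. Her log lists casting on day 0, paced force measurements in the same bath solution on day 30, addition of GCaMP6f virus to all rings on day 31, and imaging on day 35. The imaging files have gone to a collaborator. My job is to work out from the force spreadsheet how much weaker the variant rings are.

Seeing GCaMP6f beside a Ca²⁺-handling variant makes me check the order of events. When tissues mature with that sensor inside them, its buffering can partly relieve the disease and slightly impair the controls. A force gap measured afterward may then be much too small.

Here, force was measured on day 30 and the virus arrived on day 31. Every value in my spreadsheet therefore comes from a ring that had never contained the sensor. There is no reason to cast additional groups or qualify the deficit on that account.

I'll do the standard analysis. First I'll average the twitches within each ring, so that individual beats aren't counted as replicates. Next I'll plot the rings by genotype and differentiation to see whether the batches agree. I'll divide mean variant force by mean corrected force and subtract the result from one, taking the uncertainty from a log-force model that accounts for batch. That goes into the report as the variant's force deficit at day 30, along with the pacing rate and bath composition.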